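In at least one inhibitor-tolerant strain of Cryptococcus gattii, deleting the calcineurin catalytic subunit clearly impairs growth on agar at 37°C, whereas FK506 or cyclosporin A impairs it only modestly. The gap is less clear for cyclosporin A. The drugs act through different binding proteins and work in related strains, so it is tempting to conclude from two weak responses that calcineurin hardly matters. That would dismiss a target this strain needs for normal growth at 37°C and for virulence in mice.

The drugs may inhibit calcineurin incompletely in this strain, but that is unproven. Deletion could instead do more harm because it removes the whole protein before the cells meet heat. Part of the tolerance is a real, lower need for calcineurin on agar, where this strain's mutants grow and survive better at 37°C than those of sensitive strains. In shaken liquid at 37°C, however, they are about as impaired as other C. gattii calcineurin mutants. By default, judge a tolerant strain's dependence by deletion, in both settings.

1. Make two independent deletion mutants per strain, including a sensitive control strain.
2. Spot fivefold dilutions of mutants and parents on YPD agar with no drug, 1 µg/mL FK506 or 100 µg/mL cyclosporin A. Incubate at 24°C and 37°C for 48 hours. This gives a qualitative measure of dependence but does not explain a weak drug effect.
3. Compare mutants and parents in liquid. A workable recipe is triplicate shaken YPD cultures, started at 0.2 OD600/mL and followed at 24°C and 37°C for 96 hours. Neither assay is known to be more accurate, so report both.
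4. If you want to use a drug in place of deletion, check it first. FK506 may have a second target in this strain. Repeat the spotting with vehicle, the standard dose and a higher soluble dose, with and without pretreatment. If a treatment brings the parent down to the untreated mutant's level without further harming the mutant at either temperature, use it under those conditions. If none does, rely on the mutants.

Tolerance to both drugs on agar at 37°C is typical of this strain's molecular type, VGIIa. Related sensitive strains respond to both the drugs and deletion. In other tolerant strains, or for other targets, the gap between drug and deletion is unproven, but allow for it. When a strain tolerates both inhibitors, keep the target under consideration until you have compared deletion mutants with their parent on agar and in liquid.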